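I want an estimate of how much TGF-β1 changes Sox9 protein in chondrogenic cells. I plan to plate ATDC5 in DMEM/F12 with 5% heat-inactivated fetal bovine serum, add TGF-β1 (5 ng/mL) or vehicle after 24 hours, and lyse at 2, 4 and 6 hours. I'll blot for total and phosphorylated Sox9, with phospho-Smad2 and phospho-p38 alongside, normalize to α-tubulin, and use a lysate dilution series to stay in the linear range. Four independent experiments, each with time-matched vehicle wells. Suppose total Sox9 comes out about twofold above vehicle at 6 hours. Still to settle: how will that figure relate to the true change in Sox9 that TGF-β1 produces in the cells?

The measured ratio will track the true one if the signal is proportional to Sox9, the loading control is unaffected, and the vehicle wells provide a fair baseline. The dilution series addresses proportionality, and time-matched wells account for drift during culture. TGF-β1 can remodel the cytoskeleton, but α-tubulin is abundant and long-lived. It would have to halve within 6 hours to manufacture a twofold rise, which is implausible.

Serum contributes some TGF-β, which could raise baseline Sox9 and narrow the response. At 5% serum, however, the total is roughly 1 ng/mL or less and mostly latent, and ordinary heat inactivation at 56 °C should activate only a small part. The active amount is likely far below the added 5 ng/mL, and phospho-Smad2 in the vehicle lanes will reveal any substantial background signalling.

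ATDC5 cells may also respond differently from primary chondrocytes. That would matter when extending the number to cartilage, but it does not bias a measurement of what happens in these chondrogenic cells.

The twofold figure should therefore be a fair estimate of the true change, within ordinary blot uncertainty and with no reason to expect a large bias in either direction. It can be reported, with the interval from the four experiments, as an approximate doubling of population-average Sox9 protein in ATDC5 cells after 6 hours of 5 ng/mL TGF-β1 in 5% serum. It describes that time point and need not be the peak response.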